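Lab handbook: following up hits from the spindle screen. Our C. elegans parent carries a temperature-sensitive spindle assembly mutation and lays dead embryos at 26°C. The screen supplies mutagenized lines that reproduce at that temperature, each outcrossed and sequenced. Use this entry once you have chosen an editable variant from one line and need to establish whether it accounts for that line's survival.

A quick test at 26°C could label a true suppressor inactive. The isolate may survive with help from other variants that a clean edit lacks.

1. Recreate the variant in the parent, revert it in the isolate, and add it to wild type. These test sufficiency, necessity and cost.
2. Lower the parent's temperature by 0.5°C at a time until survivors appear. This step matters most, because small functional gains become visible near that threshold.
3. Commit to every step from there through 26°C before scoring edits, and report them all, so that you cannot pick a lucky condition.
4. Run all strains together, including parent and isolate, with identical shift timing and a thermometer beside the plates. Half a degree can change the answer.
5. Divide hatched by laid embryos per mother and compare within temperatures. If the variant is itself harmful, use the product of the single-mutant viabilities as the expectation without interaction.
6. Accept rescue confined to cooler plates as partial suppression, once independent lines agree. Reject only if reversion changes nothing and recreation fails even near the threshold.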